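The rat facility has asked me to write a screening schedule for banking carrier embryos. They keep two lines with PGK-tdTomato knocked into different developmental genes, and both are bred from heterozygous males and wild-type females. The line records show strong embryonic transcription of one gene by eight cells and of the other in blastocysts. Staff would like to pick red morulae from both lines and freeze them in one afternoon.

I should schedule each line from its host gene's strong zygotic onset, because sharing PGK does not guarantee sharing a start time. In mice, such reporters can appear around eight cells at Pou5f1 but only in blastocysts at Sox2. I therefore predict about half red morulae in our early line and almost none in the late line, whose screen should wait for blastocysts. Otherwise we could discard its carriers. This is an extrapolation to rats, so I will first follow individual embryos beside noncarriers and genotype them.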